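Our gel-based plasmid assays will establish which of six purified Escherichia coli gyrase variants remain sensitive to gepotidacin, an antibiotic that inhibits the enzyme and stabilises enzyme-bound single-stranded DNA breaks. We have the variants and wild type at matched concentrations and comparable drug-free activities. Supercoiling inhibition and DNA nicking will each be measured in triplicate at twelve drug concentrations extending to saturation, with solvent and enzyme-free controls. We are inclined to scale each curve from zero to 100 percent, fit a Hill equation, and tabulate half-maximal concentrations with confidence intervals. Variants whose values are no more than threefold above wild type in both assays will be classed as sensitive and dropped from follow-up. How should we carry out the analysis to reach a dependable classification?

Your matched concentrations and comparable drug-free activities take care of one worry, that a variant might appear sensitive merely because there is less working enzyme to inhibit. Precision also looks adequate. Twelve concentrations reaching saturation should define both plateaus and the midpoint, and triplicates should usually resolve a threefold shift, with confidence intervals revealing borderline cases.

Background nicking could inflate the cleavage signal, since plasmid preparations contain some open circles and purified proteins can carry nucleases. However, your enzyme-free and solvent controls reveal those contributions, so you can subtract them.

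Scaling each curve to its own maximum is more consequential. Imagine that wild type nicks 50 percent of the plasmid at saturation, while a variant nicks only 5 percent, with both reaching half their maximum at the same concentration. After scaling, the curves are identical, although the variant accumulates a tenth as many breaks. Likewise, a variant whose supercoiling is inhibited by at most 40 percent would look completely inhibited. The midpoint tells you how much drug produces half of whatever effect is possible, while the plateau tells you how large that effect is. A mutation can preserve binding yet weaken trapping of cleaved DNA, and because trapped complexes contribute to killing, you could discard a variant that confers resistance. I cannot say whether any of your six behaves this way, but I am confident that the scaling would conceal it.

Fit the Hill equations without stretching each curve to 100 percent. Express nicking as the background-corrected fraction of total DNA in each lane, and supercoiling relative to that enzyme's solvent control, leaving the plateaus free. Tabulate maximal effects beside half-maximal concentrations, both with confidence intervals. Class a variant as sensitive only if, in both assays, the interval for its potency ratio stays at or below threefold and its maximal effect matches wild type within a margin you set beforehand. Any variant that fails or straddles either limit stays in follow-up.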